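Magnetically labelled water, used to map brain blood flow by MRI, seeps into the fluid around the cortex. The usual model sets that fluid's signal to zero, so neighbouring grey matter gets the credit and its flow comes out too high.

Similarly, people's memories of a dot's position drift towards certain regions of a picture. A model allowed only four attracting points can merge neighbouring regions and place its points wrongly. In both cases, an imposed assumption distorts whatever remains adjustable.

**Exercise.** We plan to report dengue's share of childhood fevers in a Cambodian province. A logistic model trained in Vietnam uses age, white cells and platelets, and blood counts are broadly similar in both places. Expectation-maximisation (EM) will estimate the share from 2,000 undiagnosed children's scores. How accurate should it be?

**Solution.** EM imports one thing and fits another, and fitted quantities inherit the errors of imported ones. The Vietnamese score distributions for cases and non-cases correspond to the silent fluid or the four points. Only prevalence can move, so it probably absorbs other site differences. That doesn't predict a direction, but in dengue EM typically overshoots by about a fifth of the true value, which would exaggerate the province's burden.

Averaging unadjusted predictions shows less typical bias, yet can miss badly either way. No label-free method is dependable, so report prevalence from confirmed local diagnoses. Test about 400 consecutive eligible children, whatever their scores, for a 95% margin of five percentage points.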